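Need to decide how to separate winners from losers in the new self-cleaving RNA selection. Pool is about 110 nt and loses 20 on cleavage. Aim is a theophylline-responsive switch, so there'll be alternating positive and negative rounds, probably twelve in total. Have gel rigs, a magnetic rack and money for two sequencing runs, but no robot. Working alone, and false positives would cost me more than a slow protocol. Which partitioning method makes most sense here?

Use denaturing PAGE. The 110 and 90 nt species separate easily, you can collect either from the same kind of gel, and you see the cleaved fraction every round. Beads are faster, but RNA that leaks off the support looks like a cleaver, which is the false positive you want to avoid.

I would use 8% acrylamide with 7 to 8 M urea, run warm, with both size markers separated from the pool by empty lanes. Gel purify the full-length transcript first. Assuming you want theophylline to turn cleavage on, incubate without it in about 50 mM Tris at pH 7.5 and 5 to 10 mM magnesium, and keep the uncleaved band. Then incubate with 1 mM theophylline, stop with excess EDTA, and keep the 90 nt band. Start the positive step at 15 to 30 minutes and work down to a minute or less. Restore the lost end during amplification, and allow two to three days per cycle.

Your main false positives will be molecules that misfold during the negative step and cleave later regardless of ligand. Make that step a few hours long, interrupted by two or three rounds of denaturation and refolding, removing or chelating magnesium before heating. Always run a no-ligand lane beside the positive selection, because the ratio between them is your real measure of progress. If good cleavers are being lost during transcription, add a blocking oligo across the cleavage site.

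Freeze part of every pool. Spend one sequencing run on barcoded early and middle rounds once a ligand response appears, and the other on the final pool's cleaved and uncleaved fractions with and without theophylline. Confirm candidates individually, using caffeine as a specificity control.

Beads would become the better choice if you later ran many selections in parallel or needed incubations with rapid buffer exchange. Even then, I would keep gels for the final rounds.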